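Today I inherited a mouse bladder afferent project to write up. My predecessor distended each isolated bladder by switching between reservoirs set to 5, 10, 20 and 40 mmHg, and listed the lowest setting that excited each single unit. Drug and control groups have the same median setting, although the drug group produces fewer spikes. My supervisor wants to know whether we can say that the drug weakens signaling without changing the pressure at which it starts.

Those reservoir settings double each time. A unit that starts at 11 mmHg and one that starts at 19 would both be listed as 20, just as skin thresholds get rounded up to the next von Frey filament. A later start could also account for the missing spikes, so the tied medians cannot answer my supervisor.

I need a feedback-controlled pump that raises pressure continuously. After choosing a range and rate in pilots, I will use them for every bladder and read the measured pressure at each unit's first evoked spike. Spontaneously active units will need an onset rule fixed beforehand. Units that never respond go down as above the ceiling.

Sustained distensions will still provide firing rates. Plotting those against pressure minus each unit's threshold should help me see whether a slope difference survives. I am assuming the ramp will resolve more here, and applying both protocols to the same units will check that.

I will write that onset is preserved only if the confidence interval excludes a meaningful pressure shift. Today I can report reduced firing, with onset undetermined.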